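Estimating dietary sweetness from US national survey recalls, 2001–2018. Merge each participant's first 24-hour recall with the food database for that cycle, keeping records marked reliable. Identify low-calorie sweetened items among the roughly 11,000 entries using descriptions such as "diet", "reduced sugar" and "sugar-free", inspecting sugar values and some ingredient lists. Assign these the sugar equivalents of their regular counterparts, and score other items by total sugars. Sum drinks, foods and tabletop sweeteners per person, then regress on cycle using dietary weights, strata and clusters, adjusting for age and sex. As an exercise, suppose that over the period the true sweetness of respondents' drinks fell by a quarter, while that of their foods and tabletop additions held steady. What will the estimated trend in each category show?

The estimates will show drink sweetness falling by about a quarter, with foods and tabletop sweeteners essentially flat, apart from sampling variation. Total sweetness will fall by a quarter of the drinks' starting share, so if drinks initially supplied 40 percent, the total would drop by about 10 percent.

Drinks are scored well because sugared versions are counted directly and diet versions are usually named as such. Assigning the latter their regular counterparts' values means that switching from regular to diet soda does not register as lost sweetness. Tabletop sweeteners are also readily identified.

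The search could overlook low-calorie sweeteners in some breads, yogurts and sauces, but a constant undercount would not create a trend. To mimic a decline, unrecognised sweeteners would have to replace a growing and substantial share of all the sugar in foods. Most of that sugar comes from desserts, confectionery, cereals and fruit, while bread and sauces contribute little per serving, and artificially sweetened yogurts are often identifiable from their descriptions. As a rough illustration, if the overlooked product types supplied a tenth of food sweetness, and hidden sweeteners replaced an additional tenth of that over the period, the food estimate would slip by just 1 percent. That is too little to alter the pattern, and it does not enter the drinks estimate at all. The analysis will correctly locate the decline in beverages.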